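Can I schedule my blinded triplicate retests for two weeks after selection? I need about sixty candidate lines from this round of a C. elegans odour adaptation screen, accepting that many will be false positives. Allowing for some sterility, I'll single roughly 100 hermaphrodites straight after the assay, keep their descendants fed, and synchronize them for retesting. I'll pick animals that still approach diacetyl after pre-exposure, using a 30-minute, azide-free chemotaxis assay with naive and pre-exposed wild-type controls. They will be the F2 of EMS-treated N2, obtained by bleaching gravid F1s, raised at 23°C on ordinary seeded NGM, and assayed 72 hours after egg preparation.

The mutations I want begin in the germ cells of the treated animals, pass through heterozygous F1s, and become homozygous in a quarter of each carrier's F2. Bleaching gravid F1s therefore collects the right generation for recessive defects. Some picks may be siblings, but the target is sixty candidate lines, with no requirement that each be an independent allele.

Next those eggs spend 72 hours at 23°C. Could the animals be too old to found lines? Wild type will have started laying during the third day, so they should be young adults with plenty of self-sperm left, and moderately slow mutants will have had time to mature. Any F3 on the plates will be eggs or small larvae, which I wouldn't confuse with their mothers.

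On the assay plate, a true mutant could reach the diacetyl and wander off, while a normally adapted worm could pass by at the right moment. The first costs a little yield, and the second produces the false positives already accepted. The naive and pre-exposed controls will show whether attraction and adaptation worked that day. Without azide, there is also no concern about recovery from the anaesthetic.

Once singled, each hermaphrodite needs no mate, and a homozygote passes its mutation to all its offspring. Some will be sterile or sickly after EMS, but forty of the hundred would have to fail before the margin was used up. That seems a reasonable allowance for animals fit enough to grow up and cross an assay plate. Their descendants will be kept fed, so I don't expect lines to stall as dauers or arrive at the retest with a history of starvation.

That leaves the calendar. At roughly three days per generation, two weeks allows two or three rounds of expansion followed by a synchronized cohort. Even a line taking four days, with modest broods, can expand twice and still supply adults for triplicate plates.

Yes, schedule the blinded retests for two weeks after selection and run the screen as described.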